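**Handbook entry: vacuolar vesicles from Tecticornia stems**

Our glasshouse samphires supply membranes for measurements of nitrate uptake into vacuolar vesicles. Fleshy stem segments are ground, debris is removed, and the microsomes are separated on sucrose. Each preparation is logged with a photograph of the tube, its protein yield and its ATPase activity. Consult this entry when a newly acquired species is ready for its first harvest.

Bands form because vesicles sink until the surrounding sucrose matches their density. Position alone therefore cannot identify them. Tonoplast is customarily taken above 22% (w/w) sucrose, yet in Salicornia bigelovii shoots it settles near 26–31%, or 1.11–1.13 g/mL. This is only an estimate for one relative, so map each new species.

1. Adjust the homogenization medium with sucrose to the measured sap osmolality, to limit osmotic shock. Never vary EDTA or magnesium between runs, because ribosome retention shifts the endoplasmic reticulum.
2. Spin microsomes into continuous 20–45% sucrose (100,000 × g, about 14 hours, 4°C). This lets tonoplast find its own level, whereas a 22% barrier could let most of it escape.
3. Divide the gradient into about twelve equal portions and use the refractometer on each, since fraction numbers transfer poorly between runs. For w percent sucrose by weight, g/mL at 20°C ≈ 0.998 + 0.0038w + 0.000017w².
4. Assay bafilomycin-sensitive ATPase, vanadate-sensitive ATPase and chlorophyll throughout. These locate tonoplast, plasma membrane and thylakoids, respectively. Test for mitochondria and endoplasmic reticulum too, as they may overlap a dense peak.
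5. Record tonoplast activity both per milligram and as a percentage of the gradient total, because purity can disguise poor yield.
6. Combine the peak fractions, and set future steps just above and below their density. Tonoplast will then cross the upper layer and stop on the lower one.
7. If mapping must wait, use 22–24% over 32–34% sucrose for two to three hours at 100,000 × g, and recover their shared boundary. These layers are unvalidated, so assay that band, the upper band and the pellet before discarding anything.
8. Avoid urea and carbonate, which leave vesicles leaky and pumps inactive. Verify sealing and activity by bafilomycin-sensitive fluorescence quenching that ammonium reverses, since nitrate uptake requires intact vesicles.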